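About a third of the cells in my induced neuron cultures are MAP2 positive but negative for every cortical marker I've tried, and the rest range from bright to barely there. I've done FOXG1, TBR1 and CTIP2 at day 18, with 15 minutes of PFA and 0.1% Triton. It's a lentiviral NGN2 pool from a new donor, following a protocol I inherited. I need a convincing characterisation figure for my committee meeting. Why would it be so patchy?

Most likely the culture really is mixed. NGN2 alone specifies cortical identity poorly, often giving some peripheral-like neurons, and variable lentiviral dose widens the spread. Your fixation sounds fine, given the bright cells.

For the committee, stain spare coverslips for peripherin and ISL1 or BRN3A alongside MAP2 and TBR1. Show representative fields and percentages of MAP2 cells per differentiation. Don't rely on BRN2 or CUX1, since non-cortical NGN2 neurons express them too. If negatives cluster in clumps, try 0.3% Triton with NeuN as a nuclear staining control.

Next round, if your protocol lacks patterning, give 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2 for six days before doxycycline, so forebrain fate is set first. Check the replating medium too, as Neurobasal Plus/B27 Plus can push young neurons towards posterior fates even after patterning. Use standard Neurobasal with B27 minus vitamin A for a week before switching to Plus. Titrate selection for this donor, and if it stays patchy, try a safe-harbour NGN2 clone.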